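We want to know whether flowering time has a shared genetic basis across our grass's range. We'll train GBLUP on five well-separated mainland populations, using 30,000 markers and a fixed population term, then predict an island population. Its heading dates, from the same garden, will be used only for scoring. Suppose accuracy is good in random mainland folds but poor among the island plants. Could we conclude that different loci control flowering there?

Your argument treats a failure to predict a new group as a fact about that group, although the model has been told to set aside all differences among groups. Those differences can help estimate allele effects, and losing them is probably why such a model can transfer poorly even when the biology is shared. Random folds give no warning, since each test plant has members of its own population in training.

Imagine a flowering allele that is nearly fixed in two mainland populations, nearly absent from three, and segregating on the island. Your population term would soak up most of the evidence for its effect. Island plants would be misordered, and you might announce distinct genetic control for an allele that acts identically everywhere.

So that conclusion wouldn't follow. Fixed structure corrections can themselves weaken ranking inside a population excluded from training. The loss from a population factor tends to be modest, while that from principal components is occasionally severe. Not every lab sees this, so find out whether you do.

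Make your baseline an intercept-only GBLUP, with dates adjusted for garden layout but not for origin, and all six populations in the relationship matrix. Drop each population from training in turn and compare specifications within it, noting the worst loss as well as the average. Keep the population term only if it wins consistently. Before interpreting any remaining failure, subtract the leading components from the matrix and see whether the island has many links left to predict from.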